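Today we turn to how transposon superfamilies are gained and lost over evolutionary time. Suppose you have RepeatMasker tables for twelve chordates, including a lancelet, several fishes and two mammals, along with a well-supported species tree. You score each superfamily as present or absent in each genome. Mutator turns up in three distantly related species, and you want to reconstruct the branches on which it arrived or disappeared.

Before reconstructing anything, earn each of those presences. A single wrongly labelled library sequence can create one, and your model will invent events to explain it. Retrieve the consensuses behind the hits, translate every frame, and align them with independently established Mutator transposases. Do the catalytic D, D and E, with their conserved neighbourhoods, fall into place? Score presence only where a family passes. Otherwise record "none confirmed" and try coding that cell as unknown, since old elements can lose the domain. Horizontal transfer can produce patchy distributions, but consider it after the identities hold.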